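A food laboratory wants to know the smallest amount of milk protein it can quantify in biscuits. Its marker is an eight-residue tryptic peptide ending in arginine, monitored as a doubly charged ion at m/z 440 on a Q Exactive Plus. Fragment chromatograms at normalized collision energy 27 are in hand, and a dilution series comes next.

Running the dilutions now would probably understate the achievable sensitivity. Signal equals fragments formed minus fragments lost. If a short peptide cleaves easily, formation saturates early, so further energy mainly adds losses. The observable curve can therefore fall from its very first point.

The present setting converts to 27 × (440 ÷ 500) × 0.9 ≈ 21, whereas limited experience puts the optimum around half that, at 10-12. Hence, start direct collision energy at its floor of 10, climb by 2 until signal drops, and run the dilutions at the strongest setting, even if that is 10.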